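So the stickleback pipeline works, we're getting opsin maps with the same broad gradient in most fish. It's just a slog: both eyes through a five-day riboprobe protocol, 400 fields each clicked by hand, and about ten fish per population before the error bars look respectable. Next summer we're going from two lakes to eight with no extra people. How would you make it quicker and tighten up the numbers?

I'd use one eye per fish and count about 100 fields on a systematic grid with a random start. That cuts counting eightfold, and a broad gradient should survive. Confirm by subsampling your existing maps to 200, 100 and 50 fields.

If an opsin labels virtually every cone of a recognizable type, count that type in fixed, unhybridized retinas, since hybridization may strip off cones and add scatter. Hybridize a few partner eyes per lake to confirm identity throughout the retina and compare densities. Opsins in only a subset still need staining.

Fish also differ, so spend some of the savings on 15 per lake, which should narrow your error bars by nearly a fifth. Match body sizes, mix lakes within staining batches, and compare one gradient slope per fish.

Before summer, train Cellpose or ilastik and validate it against your hand counts. Stain in mesh baskets in multiwell plates, keeping spare eyes as backups. If staining still limits you, HCR takes about three days and labels several opsins together, but compare methods on paired eyes first.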